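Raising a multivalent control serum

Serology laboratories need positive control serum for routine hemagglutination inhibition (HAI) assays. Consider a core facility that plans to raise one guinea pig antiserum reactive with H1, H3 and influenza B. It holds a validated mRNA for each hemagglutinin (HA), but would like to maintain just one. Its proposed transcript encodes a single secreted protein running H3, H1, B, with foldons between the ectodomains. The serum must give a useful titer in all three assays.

Rearrange the chain so that B HA immediately follows the signal peptide, with H3 and H1 behind it. An upstream antigen can weaken the response to B HA, so the proposed serum could fail as a B control. Influenza A HAs tolerate later positions. Foldons can stay at every junction, although neither they nor longer linkers compensate for misplacing B. Attach future antigens at the C-terminal end. This guidance comes from sparse mouse data, so compare all three HAI responses with those of guinea pigs given the separate mRNAs.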